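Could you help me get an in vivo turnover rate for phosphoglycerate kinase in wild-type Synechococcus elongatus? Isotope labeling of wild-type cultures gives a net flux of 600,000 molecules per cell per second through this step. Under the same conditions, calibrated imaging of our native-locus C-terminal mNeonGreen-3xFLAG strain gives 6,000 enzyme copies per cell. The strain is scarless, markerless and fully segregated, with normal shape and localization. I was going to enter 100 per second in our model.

Enter about 50 per second for now. Your flux comes from wild-type cells, so the enzyme count must describe them too. In this organism, that tag tends to leave about half the normal amount of protein, even for Calvin cycle enzymes under native regulation. Accurate imaging simply counts the reduced pool.

1. Divide the count by r, the tagged-to-wild-type abundance ratio. Using r ≈ 0.5 gives 12,000 copies.
2. Divide flux by copies, which gives 600,000/12,000 = 50 per second.
3. Test the model on both sides of that value, including 100. The default has thin support, and your enzyme might be unaffected.
4. Measure r before publishing, because the rate equals 100 × r. Grow about four matched cultures per strain and compare shared native peptides by whole-cell mass spectrometry. Normalize to the bulk proteome, since binding partners may also drop.
5. Blot for free fluorophore, which would inflate your count.

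Keep the wild-type flux in the numerator, as flux in the tagged strain may differ.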